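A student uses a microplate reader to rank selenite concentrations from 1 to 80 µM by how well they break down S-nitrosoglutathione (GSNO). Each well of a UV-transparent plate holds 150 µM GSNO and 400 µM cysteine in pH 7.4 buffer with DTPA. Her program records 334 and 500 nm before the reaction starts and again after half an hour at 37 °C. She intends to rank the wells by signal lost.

**1. Will her program rank the concentrations correctly?**

It may not. From roughly 10 µM selenite upward, GSNO can disappear within about five minutes, and secondary products then lift the signal to a plateau. Subtracting A500 leaves some of that absorbance, so a finished well can look half reacted, just as a cuvette can.

**2. How should she measure the extent?**

She should read GSNO alone, dispense selenite and then cysteine, and scan every 30 seconds for 30 minutes, using few enough wells to keep pace. With A = A334 − A500, corrected for a buffer well, the fraction lost is (A_start − A_min)/A_start. She should state when the minimum occurs and regard the fraction as a lower limit if absorbance recovers. Spectra show whether the 334 nm band has gone, while increasing raw A480 flags products.

**3. How can she rank wells that all finish?**

She should fit each decline, excluding the rebound, to A(t) = c + a·exp(−bt). A larger b means faster breakdown.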